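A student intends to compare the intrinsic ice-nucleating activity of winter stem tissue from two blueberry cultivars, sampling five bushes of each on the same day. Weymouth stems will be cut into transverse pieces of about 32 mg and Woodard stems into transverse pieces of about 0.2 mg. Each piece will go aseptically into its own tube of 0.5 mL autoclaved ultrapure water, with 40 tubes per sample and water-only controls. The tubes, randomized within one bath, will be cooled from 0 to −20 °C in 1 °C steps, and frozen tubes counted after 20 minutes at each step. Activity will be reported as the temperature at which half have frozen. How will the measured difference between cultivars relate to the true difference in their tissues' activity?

The Weymouth pieces are about 160 times heavier than the Woodard pieces, and a tube freezes as soon as its single most active nucleus triggers. More tissue means more chances of including a rare nucleus that works at a warm temperature.

This mismatch is large enough to matter. If the tissues were identical, then at the temperature where half the Woodard tubes froze, each Weymouth tube would hold roughly 110 active nuclei, against 0.7 for Woodard. Half the Weymouth tubes would have frozen at a warmer temperature, plausibly by several degrees, depending on how steeply nucleus numbers rise with cooling.

The measured difference will therefore be biased in Weymouth's favour. It could exaggerate a real advantage, create one from nothing, or hide or reverse an advantage for Woodard. Randomization and water controls cannot correct this, because mass is completely confounded with cultivar.

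The student should use pieces of equal mass and similar tissue composition. Alternatively, a series of masses would allow nuclei per gram to be compared at shared temperatures, calculated as −ln(fraction unfrozen) divided by piece mass.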